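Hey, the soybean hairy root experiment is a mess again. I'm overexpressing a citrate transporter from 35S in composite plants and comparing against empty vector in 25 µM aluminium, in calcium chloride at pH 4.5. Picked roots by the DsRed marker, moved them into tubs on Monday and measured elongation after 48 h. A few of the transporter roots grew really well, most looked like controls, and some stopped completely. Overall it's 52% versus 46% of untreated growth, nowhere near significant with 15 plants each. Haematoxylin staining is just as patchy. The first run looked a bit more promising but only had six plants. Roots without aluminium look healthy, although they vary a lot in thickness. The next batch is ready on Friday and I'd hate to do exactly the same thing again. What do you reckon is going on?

My best bet is variable expression. Each hairy root is an independent transformation event, and DsRed doesn't guarantee that the transporter is expressed, so a few strong expressers could be getting lost in the average. Check Monday's roots if you still have them: if the best growers also stain palest, that's encouraging, and qPCR on about six good and six poor roots should settle it.

Root condition comes next, since thickness affects growth and handling can stop a tip dead. If controls also stalled, suspect this. On Friday, keep two or three similar red roots per plant and give them 24 h in aerated calcium chloride at pH 4.5. Measure growth over that day, drop any that have stalled, then add aluminium and express each root's growth rate against its own baseline. Keep some untreated, and freeze tips individually for qPCR, staining separate roots. Plot growth against expression, allowing for roots sharing a plant. Include the untreated tips in the qPCR, since even a 35S-driven transcript can fall under stress and hide a benefit, though aluminium may not have that effect.

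Keep 25 µM, as roughly 50% inhibition is ideal. Mix both constructs in each tub and renew the solution daily, because upward pH drift removes toxic aluminium.

If strong expressers do no better, measure citrate release from pooled tips. No increase points to an inactive or mislocalised protein, while a clear increase suggests soybean's own citrate release is masking the benefit. Arabidopsis almt1 mutants would then give you a more sensitive background.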